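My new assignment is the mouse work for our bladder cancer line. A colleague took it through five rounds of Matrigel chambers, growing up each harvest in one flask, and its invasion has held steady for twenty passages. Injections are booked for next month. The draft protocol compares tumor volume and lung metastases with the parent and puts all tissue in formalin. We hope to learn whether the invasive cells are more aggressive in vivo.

Those tumor volumes will come from two successive selections, one by the chambers and one by the mouse. The first probably left parental-like cells behind, which twenty steady passages do not exclude. The second could favor them so strongly that I would hardly be measuring invasive cells at all.

Before injection day, then, I need a marker. I will compare DNA histograms of the two lines and obtain copy-number profiles from any separable peaks. Barcoded, characterized clones are my fallback.

I also need to change the tissue plan. I will reserve some of the injection suspension and keep unfixed pieces of each tumor and accessible metastasis, both for DAPI-stained nuclei and for DNA.

My main table will show the selected population's percentage in the syringe beside its percentage in each lesion, with mouse nuclei excluded and ancestry confirmed by copy number. I can link aggressive behavior to that population only where I find it. If it drops out, I will purify it, recheck invasion and give it its own group.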